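The clock proteins PER and TIM can take hours to enter the nuclei of cultured fly cells. This resembles biological timekeeping, but in some sublines part of the wait probably reflects a shortage of the import factor that brings them in.

An inbred fly stock can also mislead, by laying many eggs that never hatch. Used as the sole control, it conceals the damage that a mother's mutation does to embryos. Both stocks are presumed competent at something nobody checked.

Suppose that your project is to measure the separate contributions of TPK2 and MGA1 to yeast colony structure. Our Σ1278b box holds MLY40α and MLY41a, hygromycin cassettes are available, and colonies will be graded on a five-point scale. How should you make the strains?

Your parent, like those cells and flies, brings its history along, and its defects will be credited to your experiment. Here the effect is inflated, and a healthy-looking control gives no warning. MLY40α carries a RIM15 nonsense allele that scarcely changes colonies alone but makes either weak deletion look severe.

1. Start from MLY41a, and confirm intact RIM15 by sequencing.
2. If you need MATα, repair the allele or cross it out, then sequence again.
3. Compare within one mating type and ploidy, since MATα itself reduces complexity a little.
4. Grow knockouts and parent together on yeast extract and peptone agar with 0.5% glucose, and grade them blind on day six.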